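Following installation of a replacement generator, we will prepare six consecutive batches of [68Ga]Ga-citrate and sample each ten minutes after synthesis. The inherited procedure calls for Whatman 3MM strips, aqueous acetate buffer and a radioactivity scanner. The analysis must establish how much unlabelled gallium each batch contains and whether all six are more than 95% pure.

We will keep the acetate buffer but substitute iTLC-SG, which should resolve free gallium (Rf 0.1) from product (0.9). Paper could pass a failing batch, because free gallium can produce both a peak near 0.2 and another concealed by product at 0.95. Purity will be 100 × product counts / whole-strip counts, corrected for background and decay. Origin activity on a second iTLC-SG strip, run in acid-citrate-dextrose, will measure colloid. As this behaviour may not hold everywhere, the operator must first verify that eluate alone leaves the product region clear.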